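Under blue light, the catalyst deazaflavin turns the solvent DMSO into dimethyl sulfone and hastens its own destruction. Compare it with iridium catalysts in a DMSO-rich mixture, and it looks weaker than it is in the watery buffer where proteins are actually labelled.

The protease caspase-8 is also easily underrated. It cuts the cell-death protein gasdermin E poorly in standard neutral buffer, but much better at the mild acidity that stressed cells reach, for reasons unknown. The chemistry differs, but each routine test holds one candidate away from conditions where it performs well.

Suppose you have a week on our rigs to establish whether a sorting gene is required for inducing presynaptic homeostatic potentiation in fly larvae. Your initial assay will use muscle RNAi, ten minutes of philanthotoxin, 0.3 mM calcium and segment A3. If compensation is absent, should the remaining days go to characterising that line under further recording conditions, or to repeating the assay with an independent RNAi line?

Repeating a comparison at one setting preserves any handicap that the setting imposes. Your bath calcium is the counterpart of the solvent or pH, and some muscle knockdowns that fail completely at 0.3 mM compensate at the physiological 1.5 mM. A second line could thus confirm the target while reinforcing a false claim about induction.

We recommend characterising the first line, since this recovery is unexplained and can't be predicted for your gene. Record knockdown and control, with and without toxin, at 1.5 mM under two-electrode voltage clamp, leaving magnesium unchanged. Unlike the catalyst comparison, your question concerns one stage of a response, so simply replacing the saline isn't enough. Also incubate with toxin at 0.3 mM, then record immediately in 1.5 mM. Full compensation would argue for normal induction and calcium-sensitive expression.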